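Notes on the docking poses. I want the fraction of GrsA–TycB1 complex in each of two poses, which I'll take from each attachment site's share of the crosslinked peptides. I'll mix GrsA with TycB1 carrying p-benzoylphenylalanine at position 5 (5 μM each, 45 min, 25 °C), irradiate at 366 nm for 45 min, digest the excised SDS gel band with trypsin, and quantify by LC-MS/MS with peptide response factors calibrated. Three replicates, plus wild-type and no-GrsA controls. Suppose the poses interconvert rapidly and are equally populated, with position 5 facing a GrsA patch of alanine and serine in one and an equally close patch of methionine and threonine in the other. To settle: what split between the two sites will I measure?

I'll follow one complex from mixing to the peptide count. It spends half its time in each pose, but is recorded only if the excited benzophenone abstracts a hydrogen and the resulting radicals join. Otherwise the probe usually relaxes and can be excited again, with the poses exchanging many times over 45 minutes. Each site's yield therefore reflects its occupancy multiplied by its reaction efficiency.

Those efficiencies are unlikely to match. Benzophenone strongly favours methionine, whose sulfur assists reaction at the neighbouring carbons, whereas alanine and serine are much poorer targets. A mere twofold preference would give 67:33, and at equal distance I'd expect roughly tenfold or more, depending on orientation. Long irradiation won't even this out, because rapid exchange keeps refilling the more reactive pose as it is consumed.

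Could the bulky probe distort docking itself? It could in general, but equal populations are given here, so that isn't what determines this split.

Next, both products should enter the excised band, provided I cut widely enough to include differently migrating crosslinks. Missed cleavages, poor extraction and methionine oxidation could lose or divide the signal, but would need to remove most of the methionine product selectively to restore parity, which seems unlikely. Calibrated response factors then give me an accurate count of an already biased mixture. The wild-type and no-GrsA controls establish that crosslinking needs the probe and partner, but cannot reveal that bias.

I expect a split strongly favouring the methionine/threonine site, roughly 90:10 or more lopsided, with the alanine/serine site possibly undetectable, despite the true 50:50 occupancy. The exact ratio needs measuring, and I shouldn't report it as pose fractions. To get those, I'd calibrate crosslinking efficiency with complexes locked in each pose, or use an independent population measurement such as NMR or sufficiently fast single-molecule FRET.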